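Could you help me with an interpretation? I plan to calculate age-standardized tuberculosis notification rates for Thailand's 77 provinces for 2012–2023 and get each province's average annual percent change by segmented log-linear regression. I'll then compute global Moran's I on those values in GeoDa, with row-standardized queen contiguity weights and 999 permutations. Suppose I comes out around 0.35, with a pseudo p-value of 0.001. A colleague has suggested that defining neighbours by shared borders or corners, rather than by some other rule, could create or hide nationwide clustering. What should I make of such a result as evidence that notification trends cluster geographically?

Moran's I measures similarity across a chosen neighbour network, so its value will depend somewhat on the rule. The permutation test, however, shuffles trends over that same network, so queen contiguity cannot systematically create significance from spatially random values. With 77 provinces averaging four or five neighbours, the null expectation is −0.013 and the standard deviation is roughly 0.08. A value of 0.35 lies more than four standard deviations above it. Rook weights should give almost the same answer because few provinces meet only at a corner. A very wide distance band could dilute the signal, but would be testing a different spatial scale.

Contiguity also has a side effect: Phuket, an island, will have no neighbours in an accurate boundary file. Row standardization likewise gives more weight to each link of a sparsely connected province. A few such provinces are unlikely to explain the result unless their trends are extreme, which the Moran scatterplot would reveal. Linking Phuket to Phang Nga, its road connection, is a sensible adjustment.

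The earlier steps could induce similarity if they borrowed information from neighbours. Here, age standardization applies common age weights, and each regression uses only its own province's series. Neither smooths across borders, and independent estimation noise would tend to weaken I.

The result would therefore be good evidence of moderate positive spatial autocorrelation: adjacent provinces tend to have similar notification trends, and the neighbour rule is very unlikely to account for it. The pseudo p-value is the smallest possible with 999 permutations, meaning that no shuffle matched the observed value. Locating the clusters would require local statistics, and the finding concerns notifications, which reflect case detection and reporting as well as incidence.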